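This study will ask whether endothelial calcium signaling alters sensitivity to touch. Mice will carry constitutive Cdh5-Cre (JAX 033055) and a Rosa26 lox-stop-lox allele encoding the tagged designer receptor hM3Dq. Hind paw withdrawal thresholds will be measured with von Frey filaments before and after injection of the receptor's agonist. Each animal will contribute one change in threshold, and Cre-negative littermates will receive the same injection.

This Cdh5-Cre strain activates Rosa26 HyPer-DAAO in nearly all lumbar dorsal root ganglion (DRG) and nodose neurons of C57BL/6 mice. We will treat similar targeting of our receptor as plausible and test it, because directly stimulating lumbar DRG neurons could shift paw withdrawal without involving vessels.

We will add a cohort carrying the same allele with Tie2-Cre (JAX 008863), which leaves HyPer-DAAO undetectable in DRG neurons. Lumbar ganglia from untreated adults of each cross will be stained for the receptor tag, NeuN and CD31. Vessels must be positive, and Cre-negative allele carriers must be blank. We will also confirm that the receptor functions in vessels under both drivers.

After identical dosing, each driver's effect will be calculated as the mean threshold change in Cre-positive mice minus that in their littermates, and the two effects will be compared. A response restricted to Cdh5-Cre will suggest neurons without ruling out help from endothelium. We will favor an endothelial interpretation, acknowledging possible blood cell targeting, only if Tie2-Cre reproduces the response with unlabeled DRG neurons.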